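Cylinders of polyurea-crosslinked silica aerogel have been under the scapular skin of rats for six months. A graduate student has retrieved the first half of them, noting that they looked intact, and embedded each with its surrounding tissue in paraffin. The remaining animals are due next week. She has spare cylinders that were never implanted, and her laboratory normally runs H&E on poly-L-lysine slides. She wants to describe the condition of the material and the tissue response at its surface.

**Question 1. What should she change in the laboratory's routine, and why?**

She should mount the sections on egg albumin-coated glass, which can carry this aerogel through H&E to the finished slide. Paraffin processing and cutting leave the material in place, but it readily separates from poly-L-lysine soon after staining starts. Silane and Superfrost slides share the problem. Her usual routine would probably leave an opening shaped like the cylinder, suggesting resorption or a cyst. Attached cells might also be lost, understating inflammation. Embedding in polymethylmethacrylate and using plastic slides preserves the implant too, but at a cost to optical quality.

**Question 2. How can she establish that her preparation works?**

She needs her own check, because the evidence favoring albumin is slight. First, she should document the presence, dimensions and condition of every cylinder at retrieval. Next, she should take several 5 µm sections per block, as a uniform slice of the hard implant can require repeated attempts. Before committing the set, she should stain one implant section alongside a section of a spare cylinder, viewing each before dewaxing and after coverslipping. Aerogel absent at the first viewing points to the microtome or transfer. Aerogel that disappears between viewings has failed to adhere.

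**Question 3. What instructions should accompany the slides for scoring?**

She should name the coating and include the unimplanted section as a reference for staining, knife striations, darker areas and uneven focus. None of these alone demonstrates change in the animal. Tissue lying against the cylinder does not prove growth into its pores either, since light microscopy cannot resolve nanometer-scale openings. Wherever the implant is missing, the scorer should request a fresh section on albumin. If none can be cut, the neighboring tissue is still scored, while the implant region and any damaged interface are reported as not assessable. An opening by itself must never be graded as degradation.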